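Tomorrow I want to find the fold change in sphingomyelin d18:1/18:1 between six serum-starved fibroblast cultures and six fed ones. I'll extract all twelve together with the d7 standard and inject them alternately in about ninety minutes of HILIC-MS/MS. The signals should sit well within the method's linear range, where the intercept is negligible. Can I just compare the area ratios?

Yes, I can. Slope drift would concern me if I were comparing sphingolipid concentrations across plates or days, when even a deuterated standard may not protect the results and every plate needs a curve. These twelve extracts share one preparation and are closely interleaved, so they share a slope, which cancels in a fold change.

I'll divide each sphingomyelin area by its d7 area, then divide the starved group's mean ratio by the fed group's. I'll report that number with its confidence interval, without adding calibration curves.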